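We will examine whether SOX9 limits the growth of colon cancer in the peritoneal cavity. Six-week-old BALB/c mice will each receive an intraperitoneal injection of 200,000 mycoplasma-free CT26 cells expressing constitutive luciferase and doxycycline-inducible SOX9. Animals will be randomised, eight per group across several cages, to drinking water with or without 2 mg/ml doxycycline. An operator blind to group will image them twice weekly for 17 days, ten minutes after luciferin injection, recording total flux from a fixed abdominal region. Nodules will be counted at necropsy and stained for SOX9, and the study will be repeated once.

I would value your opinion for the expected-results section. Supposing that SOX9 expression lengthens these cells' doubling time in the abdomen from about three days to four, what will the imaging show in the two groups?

Flux should rise in both groups, but more slowly with SOX9. Seventeen days allows about 5.7 doublings in controls and 4.3 after induction.

Only the induced group receives doxycycline, so could the drug itself slow growth? This dose typically gives plasma levels of roughly 1–2 μg/ml, whereas marked inhibition of proliferation generally takes several times more. Any contribution should be small and would slightly widen the predicted gap.

The expectation therefore holds. Assuming exponential growth, flux should increase roughly 50-fold in controls and 20-fold with SOX9. The curves will overlap early and then separate, with induced mice averaging about 35–40% of control flux on day 17.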